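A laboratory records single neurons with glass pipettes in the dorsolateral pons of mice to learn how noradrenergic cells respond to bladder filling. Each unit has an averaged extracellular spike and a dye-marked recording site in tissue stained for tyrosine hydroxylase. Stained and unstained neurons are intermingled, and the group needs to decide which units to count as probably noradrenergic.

The usual rule accepts broad or notched spikes, but ordinary spikes can be broad and noradrenergic ones can be smooth. A better rule follows from how spikes vary.

Filter all spikes identically and point the main peak upward. From onset, let D2 be the time to the baseline crossing after the peak, and D3 the time to the following trough. Ordinary spikes are roughly one shape stretched by a factor s, so D2 = sa and D3 = sb, where a and b describe that shape. Noradrenergic-type spikes have an extra trough delay, giving D3 = s(b + d). A large s can therefore mimic d in any absolute duration.

Division removes s. The ratio D3/D2 equals b/a, about 1.5, for ordinary spikes, and the larger (b + d)/a for delayed ones.

Treat ratios above about 1.7 as candidates, and call them putative noradrenergic only at sites among stained neurons. That boundary rests on limited rat evidence, so move it to the gap in your mouse histogram. Without a gap, do not split.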